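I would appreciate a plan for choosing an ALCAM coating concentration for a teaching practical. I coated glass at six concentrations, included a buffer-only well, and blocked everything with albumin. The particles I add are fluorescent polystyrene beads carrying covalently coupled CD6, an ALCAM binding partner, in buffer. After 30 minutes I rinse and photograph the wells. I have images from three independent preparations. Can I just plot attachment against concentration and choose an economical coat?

Yes, an ordinary titration suits this job. Coating series can mislead when living cells are plated, because cells apparently deposit their own proteins on glass and attach to those, even during one sparse, serum-free day. Measuring density dependence then calls for a polyethylene glycol background and oriented protein on anchors of known spacing. Your wells contain beads with covalently attached protein. Nothing in them secretes a new substrate, so you can proceed as planned.

1. Count beads in equal areas at predetermined positions, using one detection threshold. Avoid well edges and treat clumps consistently.
2. Confirm that every well received the same number of beads, incubation time and rinse. Pay most attention to rinsing, since uneven force readily changes how many beads remain.
3. Average the fields within each well. Treat the independent preparations as your replicates.
4. Subtract each preparation's buffer-only count to allow for ordinary sticking to blocked glass, and keep the raw values too.
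5. Plot the corrected counts against coating concentration, showing each preparation. If they level off, choose the lowest concentration that is reliably on the plateau. If they are still climbing, extend the series or accept a concentration that students can easily distinguish from the blank.
6. At that concentration, run beads carrying an unrelated protein to confirm that attachment requires CD6.
7. Rehearse the practical once with the reagent batches and pipettes the class will use.

Report your choice as a coating concentration in µg/mL, since you have not measured molecules per unit area. That is all you need to reproduce the practical.

If you later replace the beads with cells, revisit the background. Reports on how much it matters are mixed, so check your cells on uncoated glass for the full culture period.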